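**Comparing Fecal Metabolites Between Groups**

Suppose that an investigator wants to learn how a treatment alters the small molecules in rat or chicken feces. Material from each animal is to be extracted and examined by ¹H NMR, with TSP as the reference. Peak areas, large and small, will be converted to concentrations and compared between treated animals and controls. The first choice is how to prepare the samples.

The default is fecal water passed through a 3 kDa filter that has been washed free of glycerol. Both unfiltered fecal water and Bligh–Dyer extracts give a broad background, plausibly macromolecular, that differs among samples. Routine integration adds it to the metabolite areas and could thereby distort the comparison. Filtrates show little or none.

A level baseline does not guarantee correct concentrations, and membranes may hold back metabolites, so absolute values require a spike recovery measurement. Filter every sample where possible. Otherwise, use baseline subtraction and verify key results against filtered aliquots.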